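A reporter assay on an epithelial sheet is meant to count the cells that take up a dose from above. When positives are rare, they may be stray cells resting on top, which a flattened image credits to the sheet.

Depth profiles in membrane simulations have a similar blind spot. A calcium ion gripping a lipid and one still wrapped in water can lie equally deep. In both fields, being nearby passes for belonging.

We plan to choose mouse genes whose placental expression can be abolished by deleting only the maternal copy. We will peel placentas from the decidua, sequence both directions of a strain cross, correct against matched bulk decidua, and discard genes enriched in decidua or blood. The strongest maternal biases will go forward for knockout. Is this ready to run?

The plan assigns everything in a dissected piece to one tissue, so any attached neighbour will be counted too. Maternal cells touching invasive trophoblast are the strays on the sheet, and bulk sequencing, like a depth profile, merges two populations. Their alleles are maternal in both crosses, mimicking imprinting.

Unlike those methods, ours includes a correction. However, this thin band is diluted in bulk decidua, so its specialised genes probably stay undercorrected even when the genome-wide ratio reaches 50:50. Strong reciprocal bias without decidual or blood enrichment therefore neither makes contamination unlikely nor shows an allelic preference in trophoblast. We could delete one copy and find the other working. Before ordering mice:

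1. Retest novel maternal candidates with the highest contamination estimate, raising the bias cutoff from 0.4 to 0.7.
2. Locate their transcripts in situ. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains.
3. Advance a gene only after confirming bias in cultured trophoblast or cells of verified fetal genotype.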